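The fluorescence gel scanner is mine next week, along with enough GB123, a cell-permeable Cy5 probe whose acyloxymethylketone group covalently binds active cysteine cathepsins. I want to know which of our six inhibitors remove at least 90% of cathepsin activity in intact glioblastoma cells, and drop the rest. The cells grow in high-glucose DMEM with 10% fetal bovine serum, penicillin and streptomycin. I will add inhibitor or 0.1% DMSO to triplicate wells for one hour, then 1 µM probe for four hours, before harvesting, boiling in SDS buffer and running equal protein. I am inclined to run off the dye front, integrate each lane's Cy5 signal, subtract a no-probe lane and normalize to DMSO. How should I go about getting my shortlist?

The scanner will report Cy5 on anything that stays in the gel, so does a lane's total really stand for active cathepsin? Free probe should leave with the dye front, and the no-probe lane accounts for autofluorescence. Neither step removes probe attached to other proteins.

Could there be enough of that to matter? Medium with 10% serum contains roughly 30 to 40 µM albumin, which carries a free cysteine and binds hydrophobic dyes. The acyloxymethylketone is a weak electrophile, but it has four hours with a large excess of protein, and labeled albumin can stick to cells or be endocytosed. It would run near 66 kDa, largely indifferent to the inhibitors. If such background made up 15% of the DMSO lane, a compound removing 95% of activity would leave 15 plus 4.25, or about 19%, and be dropped. Mature cathepsins run at roughly 20 to 35 kDa, so the gel can separate them from it.

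Does the readout capture inhibition fairly over four hours? The probe binds permanently, so whenever a reversible inhibitor lets go, the enzyme can be trapped. Meanwhile, labeling in the DMSO wells may plateau, making the residual fraction look larger. I don't know how these six bind, so I can't dismiss that. Could dying cells mimic inhibition instead? Five hours is short and equal protein loading compensates for cell loss, so that worries me much less.

I would build the shortlist from the cathepsin bands alone, because I think whole-lane totals carry a substantial risk of rejecting good inhibitors. Wash the cells before lysis as usual, and take two precautions. Include wells pretreated with saturating E-64d to identify the inhibitor-sensitive bands and define their zero. Also run a brief DMSO time course, then use a probe pulse short enough that labeling is still rising, with inhibitor present throughout. Keep compounds whose corrected band signal is at most 10% of DMSO, treating triplicates that straddle the cutoff as unresolved.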